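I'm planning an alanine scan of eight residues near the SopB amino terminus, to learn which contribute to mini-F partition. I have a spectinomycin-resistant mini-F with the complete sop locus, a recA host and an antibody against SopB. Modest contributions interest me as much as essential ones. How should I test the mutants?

Modest contributions are hard to see in a whole-cell outcome, because leftover activity often delivers the full result. Bacterial sensor kinases illustrate this: a mutant can phosphorylate itself poorly yet control its reporter normally.

Plasmid retention is your reporter. Mutating only your existing construct could make useful residues look dispensable, since expression beside the centromere conceals substantial defects. The mechanism is unresolved, and a constitutive promoter won't cure it.

Test each allele in two layouts: natively, and with the whole operon on a separate, compatible low-copy vector. For the latter, follow a centromere-bearing plasmid without partition or killing genes, selecting only for the supplier. First establish full stabilization with wild type and maximum loss with empty vector. Barely visible defects can then become hundreds-fold effects. Use your antibody to confirm comparable protein levels before ranking them.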